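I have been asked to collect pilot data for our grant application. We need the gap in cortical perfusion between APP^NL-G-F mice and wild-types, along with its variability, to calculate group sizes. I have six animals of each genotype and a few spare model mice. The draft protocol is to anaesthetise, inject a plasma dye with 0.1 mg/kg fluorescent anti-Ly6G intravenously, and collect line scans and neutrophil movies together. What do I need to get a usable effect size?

I need the untreated gap. That antibody dose raises cerebral flow in anaesthetised APP^NL-G-F mice, with no detected rise in wild-types, so labelling everyone could shrink my effect size and make me request too many animals. Labs get differing results, so I'll check in our spare model mice, giving some antibody and others an equal volume of vehicle. A larger rise from baseline with antibody, over our usual session, means the label alters my readings. I'll take the pilot's line scans before adding anti-Ly6G and calculate group sizes from those.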